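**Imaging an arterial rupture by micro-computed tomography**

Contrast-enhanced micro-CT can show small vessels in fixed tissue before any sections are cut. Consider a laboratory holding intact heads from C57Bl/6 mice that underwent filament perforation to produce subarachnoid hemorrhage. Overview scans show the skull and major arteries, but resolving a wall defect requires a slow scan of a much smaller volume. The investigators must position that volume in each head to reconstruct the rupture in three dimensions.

The scan should be anchored at the carotid canal. Illustrations of this model encourage centering on the division of the internal carotid into the middle and anterior cerebral arteries, but a tight field there may exclude the large majority of ruptures in C57Bl/6 mice. Their carotid changes direction by roughly 55° soon after entering the skull, and the filament usually appears to exit in this proximal stretch. A field boundary loses a lesion just as a scalpel cut does.

Begin by establishing the exit site for the laboratory's own mice and filament. In freshly euthanized pilots, advance about 2 mm beyond resistance and leave the filament as a marker. Resistance can arise at the bend or be absent altogether, so it cannot identify the site. Open the skull laterally from the foramen magnum, lift off the calvarium, and press gently on the cerebellum to ease the brain from the base. Follow the filament from the canal, record where it emerges, and cut it before removing the brain.

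Next, identify the canal's inner opening on each overview scan. Set the detailed volume to include that opening, the entire intracranial carotid, and the first portions of both branches, since individual animals do tear more distally. If one field is too small, use overlapping fields, starting at the canal.

Review the slices from proximal to distal, requiring a wall defect with intact vessel on either side. If none appears, or it reaches the edge of the volume, extend the scan into the skull base. For histological confirmation, cut the artery flush with the canal under direct vision, or consider decalcifying it within the bone.

The evidence for this location is modest and comes mainly from young female cadavers. The bend is a plausible but unproven explanation, and strain and filament size may both contribute. Mapping should be repeated whenever the strain, species or device changes.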